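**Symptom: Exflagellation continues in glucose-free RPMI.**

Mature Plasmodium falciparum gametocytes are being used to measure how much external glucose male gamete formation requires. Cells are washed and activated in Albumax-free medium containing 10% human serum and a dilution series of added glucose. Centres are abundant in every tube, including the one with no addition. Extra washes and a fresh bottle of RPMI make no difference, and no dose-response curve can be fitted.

**Likely cause:** Serum contains about 5 mM glucose, so a 10% supplement puts 500 µM in every tube. Exflagellation reaches half its maximum at roughly 100 µM and levels off by about 300 µM.

**Remedy:** Reduce serum to 0.1%, but do not eliminate it. Serum-free medium gives unpredictable counts even with abundant glucose, leaving you without a dependable positive control. A 0.1% supplement supports the full response while contributing just 5 µM glucose.

1. Mix 50 µL human serum into 50 mL buffered glucose-free RPMI. Supplement half with 2 g/L glucose.
2. Give the gametocytes three quick, equally timed washes at 37°C in their respective media, serum included. ATP drops substantially within about 20 minutes of glucose withdrawal.
3. Trigger activation at room temperature in the same media plus 100 µM xanthurenic acid.
4. Score centres after 20 minutes, relative to an aliquot of that culture given glucose and 10% serum. Ignore rounding up, which starved males still manage.
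5. On at least three independent cultures, test serum levels from 10% through 0.1% to zero, with and without glucose. Adopt one that consistently matches the reference with glucose and yields no centres without it.
6. At that serum level, repeat the glucose series over 0 to 0.1 g/L and fit a four-parameter curve.
7. Calculate background ≈ serum fraction × serum glucose + culture glucose × rⁿ, where r is the fraction of medium left by each of n washes. It should fall well below the curve's rise.
8. Check for washing damage by returning glucose to a deprived aliquot only at activation.

**Limits:** These figures rest on limited work with a single laboratory strain, and the helpful serum ingredient is unknown. Repeat step 5 when changing serum pool, strain or species, or when adding Albumax. Do not assume that 0.1% serum sustains longer culture or fertile gametes.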